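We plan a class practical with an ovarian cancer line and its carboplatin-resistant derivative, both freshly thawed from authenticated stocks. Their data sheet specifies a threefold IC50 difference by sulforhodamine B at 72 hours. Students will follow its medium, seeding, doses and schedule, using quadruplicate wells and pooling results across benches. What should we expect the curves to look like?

Most people would worry about resistance fading during prolonged culture, but you are starting from fresh stocks.

The other thing to consider is that you are reading a gradual response at a fixed hour. That misleads when the groups have not had time to diverge. With carboplatin, lethally damaged cells probably remain stainable for days, and some lines that look identical at 72 hours prove very different at 120. Anyone claiming unchanged sensitivity from an early overlap needs the longer test.

For your pair, however, the difference is specified at 72 hours, under the very protocol you will use. Two- to fourfold carboplatin differences can be visible by then, and this is one of them. Expect two falling curves, with the derivative's displaced roughly threefold toward higher concentrations, allowing for student scatter. Keep the three-day schedule and calculate the IC50 ratio as usual.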